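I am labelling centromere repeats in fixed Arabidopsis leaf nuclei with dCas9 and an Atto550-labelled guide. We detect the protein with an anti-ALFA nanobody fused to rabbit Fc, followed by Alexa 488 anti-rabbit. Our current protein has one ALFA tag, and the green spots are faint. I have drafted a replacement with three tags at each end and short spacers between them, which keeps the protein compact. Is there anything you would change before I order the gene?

Order six tags at each end. With your two antibody layers, brightness rises almost in proportion to tag number between three and twelve, so your draft would give only about half the signal of 6+6.

Build it as six ALFA tags, dCas9, six ALFA tags and a histidine tag, with five-residue glycine-serine linkers between copies. Those linkers match the established design, but they add no measurable brightness and cannot make up for missing tags. Don't go on to twelve per end, which labels more weakly with more background, possibly because dCas9 is impaired.

The evidence is limited to an abundant plant centromere repeat, so check the new protein beside your old one at the same concentration. In 25 to 50 nuclei each, calculate (green foci − green background) / (red foci − red background), taking background inside the nucleus but away from the spots. Expect a ratio roughly five times that of your single tag. Look at raw brightness and background as well, because a protein that binds DNA poorly can still give a good ratio.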